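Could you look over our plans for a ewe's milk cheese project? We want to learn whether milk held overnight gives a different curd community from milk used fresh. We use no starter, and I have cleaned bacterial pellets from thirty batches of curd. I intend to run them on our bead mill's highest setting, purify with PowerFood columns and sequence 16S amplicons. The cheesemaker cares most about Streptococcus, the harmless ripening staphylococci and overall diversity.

Turning the mill up fully is the customary choice, but it can still shortchange the two genera your cheesemaker cares about. Enough other cells break to give excellent amplification, concealing skewed proportions and diversity.

I would soften the walls first. Give each pellet half an hour at 37 °C in 450 µL MBL containing lysozyme (25 µg/mL final is a workable choice) and 100 U mutanolysin. Follow with 10 µL proteinase K at 12.5 mg/mL for half an hour at 55 °C, mixing at 350 rpm throughout. After ten minutes at 70 °C, proceed to your beads and columns. Keep both, as omitting them can cost severalfold in yield.

Next, choose the mill setting using whole cells in known proportions, including Gram-negatives and Corynebacterium alongside your two targets. Digest identical portions, beat some gently and others hard, and select the most faithful profile.

The benefit has not appeared consistently across laboratories, and curd needs its own validation. Divide one batch into replicates, withhold enzymes from half, and retain digestion unless composition and diversity agree within replicate variation.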